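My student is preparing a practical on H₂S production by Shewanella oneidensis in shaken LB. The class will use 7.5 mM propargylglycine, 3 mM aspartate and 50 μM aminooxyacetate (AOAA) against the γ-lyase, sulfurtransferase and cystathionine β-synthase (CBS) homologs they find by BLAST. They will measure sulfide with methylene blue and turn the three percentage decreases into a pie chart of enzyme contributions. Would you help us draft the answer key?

Replace the pie chart with bars that can go above or below zero, because AOAA should increase H₂S here.

Have students label each hit by its annotated reaction before predicting anything. The CBS matches in this organism are cysteine synthases, and CysK draws off appreciable sulfide even in LB. Like CBS, it depends on pyridoxal phosphate, the cofactor AOAA attacks. Since net H₂S = production − consumption, slowing CysK while the γ-lyase MdeA stays active raises the reading.

The key should predict a steep fall with propargylglycine, little change with aspartate and a rise with 50 μM AOAA. Pilot the practical to find the size of that rise, and extend the standard curve well above the untreated value. Students should normalize sulfide to cell density, then plot 100 × (treated / untreated − 1).

If possible, include a cysK deletion, which should release more H₂S, and its complemented strain, which should return toward normal. Explain that CysK inhibition is inferred and may not carry over to other species. Students can test it by asking whether AOAA adds little in the deletion.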